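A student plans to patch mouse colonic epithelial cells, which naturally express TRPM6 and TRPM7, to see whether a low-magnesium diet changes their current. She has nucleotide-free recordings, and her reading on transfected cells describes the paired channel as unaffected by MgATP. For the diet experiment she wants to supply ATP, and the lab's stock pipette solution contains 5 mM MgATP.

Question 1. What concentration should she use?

Start at 1–2 mM MgATP, which should preserve roughly 70–90% of the current.

Question 2. Why doesn't TRPM6 make the stock solution suitable?

Complete insensitivity was reported after overexpression. Native TRPM6 only doubles the IC50, from about 1.5 to 3.2 mM in mouse trophoblast stem cells.

Question 3. What would the stock solution leave?

The remaining fraction is 1 / (1 + (5/3.2)^1.8), or about 30%. These constants come from one cell type, so she should check them by alternating nucleotide-free and MgATP recordings in her colonic cells.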